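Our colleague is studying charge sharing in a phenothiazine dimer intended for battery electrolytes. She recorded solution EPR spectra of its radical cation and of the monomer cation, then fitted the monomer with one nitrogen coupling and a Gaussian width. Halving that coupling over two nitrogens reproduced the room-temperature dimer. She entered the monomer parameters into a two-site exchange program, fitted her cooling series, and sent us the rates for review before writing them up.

These rates need refitting. Her Gaussian width contains unresolved proton splittings, which hopping averages just as it averages nitrogen. Holding that width constant should make simulations too broad at the true rate, producing poor fits or rates that are too high.

The room-temperature agreement offers no protection. Proton narrowing may offset broadening from finite exchange, so it demonstrates neither the fast limit nor that protons can be ignored.

She should collect frozen-solution ¹H ENDOR on the dimer and a monomer carrying the linker, confirm that they match, and simulate the spectra before accepting calculated couplings. She should then add the largest isotropic proton couplings to both exchanging sites. Crucially, she must redetermine the monomer's residual width at every temperature using this expanded model with negligible exchange, or the protons will enter twice. Only k should vary in the final dimer fits.

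We also request near-infrared evidence of localization and a delocalized dimer of similar size to flag slow tumbling. Because experience with this correction is limited to one dimer, she should report rates with and without protons.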